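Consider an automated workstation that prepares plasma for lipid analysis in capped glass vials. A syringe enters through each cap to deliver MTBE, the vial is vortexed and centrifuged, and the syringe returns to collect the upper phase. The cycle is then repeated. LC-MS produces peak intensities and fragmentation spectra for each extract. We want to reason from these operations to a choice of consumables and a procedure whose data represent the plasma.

An extract's spectrum records whatever the solvent dissolved, and vortexed solvent reaches every layer of a pierced septum. Repeated punctures fracture the PTFE face of a PTFE/silicone septum, so MTBE extracts the silicone along with the plasma. The released polysiloxanes can suppress ionization and occupy fragmentation scans, and blank subtraction repairs neither loss.

Because piercing and mixing are both necessary, the silicone has to go. Pre-slitting probably does not help, as the slit exposes it too. A red rubber backing gives roughly a tenfold reduction in polysiloxanes, while no backing gives a hundredfold or more. The procedure follows from this.

1. Close the vials with plain PTFE discs.
2. Blunt needles can core these discs, and bottom ports can still clog, so use a conical, side-port needle (point style 5).
3. The holes stay open, so keep waiting vials at about 4°C, proceed promptly, and add labeled internal standards before extraction.
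4. In a 2 mL vial, bring 25 µL of plasma to 800 µL in 50% methanol. Add 750 µL of MTBE, vortex, centrifuge, and collect about 520 µL of upper phase.
5. One pass leaves phospholipids and lysophospholipids behind, so repeat with 600 µL of MTBE and collect about 860 µL. Use pure MTBE, since a premix with methanol and water can separate. Adjust withdrawals to leave about 100 µL above the interface at the end.
6. An intact septum conceals its backing, so put blanks through every puncture and vortex. Compare closures by the series spaced 74.019 Da apart.
7. Look for debris and leaks, weigh pierced vials across the longest wait, and measure recovery, linearity, precision, and carryover.

The expected reductions rest on one platform and may shift with supplier, solvent, and puncture count, which makes your own blanks necessary. They concern contaminant intensity and establish neither extra identifications nor suitability for storage.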